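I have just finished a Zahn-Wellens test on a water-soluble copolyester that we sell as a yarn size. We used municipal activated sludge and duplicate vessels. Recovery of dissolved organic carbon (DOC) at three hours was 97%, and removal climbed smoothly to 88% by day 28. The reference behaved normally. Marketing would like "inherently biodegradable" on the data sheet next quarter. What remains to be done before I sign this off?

Most people would first point to the three-hour recovery and accept the 88%. But that sample only tests whether the intact polymer sorbs quickly. Fragments released later can stick to sludge or glass, producing an equally smooth curve.

For now, write: "DOC removal was 88% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

Next, measure oxygen uptake and initial and final DOC in the same sealed bottles, fitted with pressure sensors and sodium hydroxide traps. Use washed sludge at 100–500 mg/L, with 2.5–4 mg solids per mg test carbon and enough headspace oxygen for both polymer and sludge. Run replicates, blanks, a reference and toxicity controls for 28 days in darkness at a constant 22–25 °C.

Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. Expect it to trail DOC removal by roughly 10–20 points, because some carbon becomes biomass. If it trails much further and misses 60%, withhold the claim, test the monomers and analyse residues. This modified test is not standardized, so report your conditions.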